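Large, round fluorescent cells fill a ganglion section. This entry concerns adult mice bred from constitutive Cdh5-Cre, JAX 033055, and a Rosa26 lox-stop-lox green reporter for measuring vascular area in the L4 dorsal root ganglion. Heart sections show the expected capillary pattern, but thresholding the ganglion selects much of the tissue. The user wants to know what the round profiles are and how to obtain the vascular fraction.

The profiles are most likely sensory neurons that have truly recombined. Besides endothelium and blood lineages, this strain marks nearly all lumbar dorsal root and nodose ganglion neurons. The promoter probably switches on briefly during their embryonic development. Once the stop cassette is removed, Rosa26 maintains expression, so finding no Cdh5 in adult neurons does not rule this out. Raising the threshold will not reliably separate two cell types that both make the reporter.

Treat the neurons as recombined while you work through these steps.

1. Collect dorsal root ganglia from several untreated adults, plus the ganglia supplying any other organ you study. Keep sensory and sympathetic samples apart. Stellate neurons and cardiac myocytes should be negative even when sensory neurons are labeled.
2. Stain sections for NeuN and an endothelial marker such as CD31. Image reporter-negative littermates at identical settings to exclude autofluorescence, and use the vessels in each experimental section as a positive control.
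3. For each mouse, divide the number of reporter-positive, NeuN-positive cells by the total number of NeuN-positive cells. Expect a fraction close to one in dorsal root and nodose ganglia.
4. Recalculate vascular fraction as the area of CD31-positive tubular structures divided by tissue area. Green area overestimates it by including neuronal bodies and probably axons, which can resemble fine vessels.
5. If you need unlabeled dorsal root ganglion neurons, consider Tie2-Cre, JAX 008863, allowing for its activity in blood lineages. Cdh5-CreERT2 induced in adulthood should also work, but verify it with the same staining.
6. Before attributing any functional effect to endothelium, test the same allele with a second driver and confirm endothelial activity in both. An effect seen only when neurons recombine implicates them without excluding a vascular contribution.

The evidence is limited to one strain and one Rosa26 allele. Other Cdh5 drivers and less readily excised alleles may differ, the embryonic timing is inferred, and labeling of glia or other sensory ganglia needs its own check.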